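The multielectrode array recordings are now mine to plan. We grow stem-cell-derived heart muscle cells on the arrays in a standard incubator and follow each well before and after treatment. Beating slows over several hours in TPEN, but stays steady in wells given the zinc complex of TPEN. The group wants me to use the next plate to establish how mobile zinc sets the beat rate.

A quick write-up could credit zinc with something copper does. With oxygen around, TPEN pulls Cu(I) off tight binding sites and holds it as Cu(II). The zinc complex can hardly do this, so those steady wells don't distinguish the metals. My next plate needs vehicle and TPEN wells beside wells with PSP-2, which enters cells and selectively binds Cu(I), and wells with PSP-2 carrying equimolar Cu(I), all at tolerated doses. Slowing with free PSP-2 but not the loaded form would point to copper, and I couldn't then assign TPEN's effect to zinc.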